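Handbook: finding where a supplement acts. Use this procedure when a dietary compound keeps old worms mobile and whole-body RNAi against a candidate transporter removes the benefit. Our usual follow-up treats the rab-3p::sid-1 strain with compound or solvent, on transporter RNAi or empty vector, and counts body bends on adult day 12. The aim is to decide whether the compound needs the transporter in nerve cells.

1. Treat a lost benefit as neuronal, intestinal or both. By day 12, the gut may have had a week of knockdown, because rab-3 can drive expression there from roughly day 5. Omitting the transgene also removes this leak, so that control cannot detect it.

2. Photograph a promoter reporter on days 1, 5, 10 and 12, with and without compound. Few constructs have been examined, and onset may vary. Include equally old nontransgenic worms, since aging gut autofluoresces.

3. Challenge the strain with elt-2 (gut), bli-3 (hypodermis) and unc-112 (muscle) RNAi, beside RNAi-competent and unrescued worms. Images can miss functional expression.

4. Quantify silencing of a fluorescent marker in neurons and gut through day 12. This matters most, because larvae can pass step 3 and lose specificity later.

5. Run the mobility assay in unrescued mutants, which can retain some intestinal silencing.

6. Repeat with nhx-2p::rde-1 rescue and verify knockdown. If the benefit disappears here too, the gut could explain the result, although neurons may contribute.

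7. Assign neurons only if silencing stays confined or independent evidence excludes other tissues.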